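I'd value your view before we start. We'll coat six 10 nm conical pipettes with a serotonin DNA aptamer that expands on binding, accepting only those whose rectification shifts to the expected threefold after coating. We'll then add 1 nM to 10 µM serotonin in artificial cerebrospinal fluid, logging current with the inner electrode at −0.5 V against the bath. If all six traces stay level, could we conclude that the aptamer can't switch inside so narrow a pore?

Failed coating is the obvious alternative, but your acceptance test already covers that.

What troubles me is drawing a negative conclusion from one net quantity, observed under one condition. A process with two consequences can leave such a quantity untouched, simply because one adds about as much as the other subtracts. To distinguish that from inactivity, you need a condition in which they act together.

Your chosen voltage lies on the high-current branch of a DNA-coated pipette. As the layer expands, its charge density falls, rectification weakens, and that current tends to drop. Meanwhile ions probably move more freely through the expanded layer, which pushes it up again. The mobility explanation is an assumption, but a nearly level trace is what a working sensor of this kind gives at negative bias. You would risk blaming confinement and moving to wider pores, where the response really can vanish.

So that outcome wouldn't support your conclusion. Test switching on the low-current branch, where lower charge density and greater permeability both raise the current. Save a complete sweep in blank fluid and at each concentration, then plot fractional change near +0.5 V. Run scrambled-sequence pipettes alongside. If the aptamer switches, the positive current should climb and log10(|I(+V)|/|I(−V)|) should move from about −0.5 towards zero, while the scrambled pipettes stay unchanged. Only if the +0.5 V response is also absent should you begin investigating a failure to switch.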